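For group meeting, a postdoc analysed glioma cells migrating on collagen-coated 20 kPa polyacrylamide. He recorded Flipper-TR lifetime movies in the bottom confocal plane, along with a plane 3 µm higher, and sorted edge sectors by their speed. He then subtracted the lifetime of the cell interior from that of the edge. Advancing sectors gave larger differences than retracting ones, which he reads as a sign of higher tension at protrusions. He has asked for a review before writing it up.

These cells sit on polyacrylamide, and that decides how their edges can be read. On glass or PDMS, adhered membrane has a lifetime about 0.25 ns shorter than free membrane. Because the bottom slice catches free membrane rising at the outline, even still or retracting edges acquire a bright rim 1–2 µm wide. On those surfaces, one has to look for a decline beyond the rim, preferably after subtracting the profile of actin-arrested cells.

That top-bottom difference is not evident on polyacrylamide from 0.1 to 50 kPa, although the stiffer gels still support lateral gradients. At 20 kPa, the cause of the rim is missing. His comparison is appropriate, and he can finish it in the ordinary way.

1. Segment the plasma membrane in each frame, leaving out stained internal vesicles and pixels with too few photons for a reliable fit.
2. Label sectors moving outward faster than 0.2 µm/min as advancing, those moving inward faster than 0.2 µm/min as retracting, and the rest as quiet.
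3. Measure lifetime in an edge band of fixed width, keeping the outermost membrane pixels.
4. Take the interior reference at least 10 µm from the outline where cell size allows, so that it lies clear of most of the gradient.
5. Calculate τ_edge − τ_interior for each sector. Average each class within each cell, then compare classes using cells as the units and keeping track of independent preparations.
6. Plot the absolute lifetimes alongside the differences.

The evidence on gels is limited, but his existing upper-plane images let him confirm that top and bottom read alike. He has no need to discard the outer 2 µm or subtract an arrested baseline. His reading is reasonable, and he should present it in nanoseconds, because lifetime also reflects lipid composition and tension units would require calibration in these cells.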